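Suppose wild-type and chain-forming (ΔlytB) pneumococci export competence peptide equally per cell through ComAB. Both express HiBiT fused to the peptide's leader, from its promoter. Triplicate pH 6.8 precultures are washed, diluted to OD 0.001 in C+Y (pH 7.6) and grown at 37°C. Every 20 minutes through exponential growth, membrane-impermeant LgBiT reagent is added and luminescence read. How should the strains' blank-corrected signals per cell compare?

I need to work out whether anything between export and light production treats chains differently from diplococci. The leader directs HiBiT through ComAB and is cleaved off, releasing a small tag that LgBiT can complement outside the membrane. That tag is cationic, so some could stick to cell walls or plastic. But both strains have broadly similar wall chemistry, and they share the same medium and plates. Chains are also only one cell wide, so nearly every cell faces the liquid. A peptide or an 18 kDa protein diffuses across a few micrometres in well under a second, which leaves little scope for chains to hide much signal in a whole-culture reading.

Next I wonder whether washing or the reagent could make cells leak, exposing unexported HiBiT. To matter, leakage would have to rival export and differ between strains. The detection reagent is nonlytic, and the large dilution after washing leaves little carryover. LytB separates daughter cells, whereas LytA drives the major autolysis, mostly after exponential growth. Competence can cause some lysis, but I see no reason to expect a large difference here.

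The pH shift does have another effect, because it permits competence, whose feedback boosts both this promoter and ComAB. Chaining could shift the onset and briefly separate the curves. However, that would be a real difference in export per cell, which the premise excludes, rather than a fault in detection.

I therefore expect approximately equal blank-corrected signals per cell, with both rising as competence develops and perhaps sitting near the blank at the earliest readings. I would normalise by optical density or actual cell counts, since colony counts would score a whole chain as one cell and inflate the mutant's value.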